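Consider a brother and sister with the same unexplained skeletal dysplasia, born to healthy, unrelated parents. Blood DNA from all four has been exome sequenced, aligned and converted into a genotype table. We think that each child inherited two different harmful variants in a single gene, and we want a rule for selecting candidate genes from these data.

Each parent transmits one allele, but the table records it only if the caller recognizes it in that parent's reads. Let each carrier be missed independently with probability m. Both are recognized with probability (1 − m)², so demanding both calls loses 2m − m² of true pairs detected in the children. If m were 0.05, about a tenth would vanish. Slippage and ambiguous alignment raise m near repeats.

Selecting without parental calls removes this loss. Therefore, take every gene where both children share at least two rare heterozygous coding or splice-region variants. Only afterward use the parents to phase pairs and favor those in trans.

A shared variant called in neither parent is very unlikely to have arisen twice. It suggests a miss, mosaicism or an artifact, so examine the parental alignments even at confident reference calls. Matching reads support transmission, low depth decides nothing, and similar reads in unrelated people suggest error. Confirm survivors by Sanger sequencing.

The real m is poorly established. Gauge the problem by counting convincing shared variants without parental calls, inside and outside repeats.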